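## High-load tips can take days to dissolve

In living minipig skin, dissolving microneedle tips made mostly of poorly soluble drug can take two days or more to dissolve. Removal at 24 hours then takes most of the drug away with the patch. Less than 1% reaches the circulation, and plasma drug becomes undetectable.

Yet the same patch delivers about a third of its load within a day in excised piglet skin. Smaller patches of the same formulation shed their tips there within hours and work in rats. Borrowing a wear time from either model can therefore greatly overestimate delivery.

One untested explanation is that thick minipig skin, which lacks eccrine sweating, supplies too little water. Another is that the tips are only partly inserted.

## Leave minipig patches on for 48 hours

Use 48 hours of covered wear rather than 24. This works with ten 1.76 cm² patches per minipig, each holding 25.5 mg of islatravir at a 7:1 ratio of drug to PVA/PVP polymer. Most tips dissolve, and plasma drug stays detectable for at least five days.

Expect roughly 5–60% of the load to be absorbed, depending on the animal, and about 40% to stay in the patches. Estimate absorption from plasma levels against intravenous data, because load minus residual drug is only an upper bound.

## Check wear time for other patches or species

Apply the final patch and dressing to matched sites on live target animals. Remove half at the planned time and half at twice that. Inspect tips, and assay patches, dressings and wipes against unworn patches.

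If longer wear leaves less drug, extend wear. If both times leave little, keep your plan. If both leave most, try longer wear, better insertion or reformulation. This detects incomplete release but shows neither its cause nor absorption, so confirm lasting plasma exposure with your chosen wear.

## When shorter wear is enough

The slow dissolution is established for this islatravir formulation in large, dense patches thumb-pressed onto minipig abdomen, and 48 hours is not a known optimum. Other drugs, application methods and human skin need their own wear times established.

In rats, 24 hours is enough for smaller patches of this formulation with wider needle spacing, which give months of detectable drug. Keep the rodent wear time whenever a live pilot of the final patch in your target species shows released tips and adequate, lasting exposure. Otherwise, start at 48 hours for such high-load patches in minipigs.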